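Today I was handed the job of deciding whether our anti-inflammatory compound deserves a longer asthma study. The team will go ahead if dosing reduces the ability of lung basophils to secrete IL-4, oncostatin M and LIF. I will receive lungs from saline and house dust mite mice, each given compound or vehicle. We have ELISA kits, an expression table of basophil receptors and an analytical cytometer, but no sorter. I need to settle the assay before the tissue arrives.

I should stimulate the digests with anti-FcεRIα, clone MAR-1, and collect at 3 hours. I can only detect inhibition if the vehicle samples respond. The expression table might tempt me toward anti-CD200R3, but Ba13 at 1 µg/mL can leave all three cytokines flat in lung digests despite the transcript. We might then drop a useful compound.

Support for this choice is thin and other labs have had mixed results, so I will first compare both antibodies on spare naive lung. Then I will proceed as follows.

1. I will perfuse and mince the lungs, then digest them for 45 minutes at 37°C in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing the tissue through an 18-gauge needle at 30 minutes.
2. After filtering at 70 µm and lysing red cells, I will seed 96-well plates with one million cells per well in 200 µL of DMEM with serum. I do not need enrichment, IL-3 or IgE loading.
3. Every group will get MAR-1 at 1 µg/mL, plus its own isotype and unstimulated wells. Dust mite exposure can raise both basal and stimulated oncostatin M without adding basophils, so a shared baseline would mislead me.
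4. I will remove supernatants for ELISA at 3 hours. At 24 hours I would still see IL-4 and oncostatin M, but with more background and no LIF increase.
5. I will require IL-4 above isotype in vehicle samples before interpreting any drug effect.
6. I will count basophils by flow to distinguish fewer cells from weaker secretion, and check for FcεRIα on eosinophils and for c-Kit-positive mast cells.

Neutrophils also carry oncostatin M transcripts, and MAR-1 binds some Fcγ receptors. My recommendation will therefore describe an effect on the mixed culture unless a depletion experiment ties it to basophils.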